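When two routes lead to one result, either can be lost with little sign that it mattered.

A fragment of the protein Alix grips its target at two sites. One mutation breaks one grip, yet the pair still comes out of cell extracts together, held by the other. The damage goes unseen.

Similarly, yeast grown on ammonium needs two adaptor proteins to withdraw a nutrient transporter from its surface after a drug treatment. On proline, an unknown bypass does the job without them, and they seem irrelevant.

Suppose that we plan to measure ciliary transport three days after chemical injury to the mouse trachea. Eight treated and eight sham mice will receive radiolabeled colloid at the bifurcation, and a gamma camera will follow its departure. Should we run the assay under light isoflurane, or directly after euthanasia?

The camera also reports an outcome without its cause, so a surviving route could cover for the injured one. Here expiratory airflow corresponds to the second grip or the bypass. Breathing mice stripped of ciliated cells can retain about half their clearance, which would be wrongly credited to surviving cilia. Airflow dominates only when cilia fail, so no fixed correction works. Choose euthanasia, which stops airflow while largely sparing ciliary transport.

1. Because laboratories report mixed results, first verify that euthanized controls clear near their live rate and known immotile mice barely clear at all.
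2. Give a ketamine/xylazine overdose and confirm death.
3. Keep the body horizontal at 37°C, and immediately deposit about 150 nL of tracer.
4. Begin imaging within 30 seconds, and record for 15 minutes.
5. Fit the first five minutes, and report the injured slope as a percentage of the euthanized sham slope.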